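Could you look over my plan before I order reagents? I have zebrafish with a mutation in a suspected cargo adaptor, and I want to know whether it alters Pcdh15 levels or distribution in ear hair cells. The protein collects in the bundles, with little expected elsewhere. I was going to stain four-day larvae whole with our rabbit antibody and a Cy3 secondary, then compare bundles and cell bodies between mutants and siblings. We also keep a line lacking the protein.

Order biotinylated anti-rabbit, an avidin-biotin-peroxidase kit and fluorescent tyramide too. Cy3 may leave even normal cell bodies blank, while weakened transport still labels bundles. You could miss a severe loss.

Split your larvae. Use Cy3 on half to score bundles, and amplify the rest to score cell bodies.

After the primary, wash well, postfix in 4% paraformaldehyde for 20 minutes, rinse and reblock. Give them biotinylated secondary at 1:250 overnight at 4°C. Wash, then apply avidin and biotinylated peroxidase for 25 minutes, having premixed them for 20 minutes at 1:100 each in azide-free block. Wash again, develop for 20 minutes in 1:50 tyramide in prewarmed amplification buffer, and stop with cold Tris-saline-Tween.

Above all, get wild-type cell bodies clearly above background, short of a plateau, before processing all genotypes identically. Your deficient line should lose that signal, and no-primary larvae will expose reagent background. Avoid quoting fold changes, because deposition is nonlinear. Support for this approach is narrow, so let your paired stains show whether Pcdh15 needs it.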